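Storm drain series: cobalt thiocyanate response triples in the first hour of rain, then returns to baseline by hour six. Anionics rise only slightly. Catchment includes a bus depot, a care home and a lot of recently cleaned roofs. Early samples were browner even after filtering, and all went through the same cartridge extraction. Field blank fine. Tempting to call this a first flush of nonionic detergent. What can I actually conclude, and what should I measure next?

You can conclude that there is a first flush of cobalt thiocyanate active substances, but not yet that it is nonionic detergent. Detergent is plausible, but cationics also respond, and roof cleaners often contain benzalkonium chloride, as do care home disinfectants. Brown organic matter could add background or alter recovery, and polyglycols from the depot may contribute. Your field blank tests none of these. Quats also suppress the methylene blue response, so the small anionic rise may be an underestimate.

Start with retained early and baseline extracts. Run them without cobalt thiocyanate to measure colour carried into the solvent, and spike portions with an ethoxylate to check response. Then pass them through cation and anion exchange resins in methanol, alongside an ethoxylate control, and repeat the assay. A peak that survives supports nonionics, while one removed by cation exchange alone points to quats.

The most decisive measurement is LC-MS on an early, a peak and a baseline sample, targeting benzalkonium, didecyldimethylammonium, alcohol ethoxylates and polyethylene glycols. Keep the filters too, since quats bind strongly to particles.

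Next storm, sample every 10 to 15 minutes initially, including a roof downpipe and the depot and care home drains. Record flow and dissolved organic carbon, so you can compare loads with runoff volume. Meanwhile, ask the roof contractor which product they used.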